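I could easily have read low fitted roughness as proof of a sharp oil-water boundary. But neutron scattering fits usually assume a single blurred step, and sugar surfactants probably add a layer of bulky headgroups. Roughness then comes out too low and area too high, though the curve looks fine.

My other reading concerned continuous cultures. Treating generations as discrete reproduces a strongly favoured variant's rise but exaggerates how often it appears. Which neglected process matters most is unknown. In both cases, the free numbers cover for a structure nobody tested.

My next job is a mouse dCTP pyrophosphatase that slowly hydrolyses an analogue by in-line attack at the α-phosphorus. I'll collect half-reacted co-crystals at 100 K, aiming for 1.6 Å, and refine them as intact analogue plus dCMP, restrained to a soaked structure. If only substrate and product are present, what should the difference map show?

My untested structure is the soaked pose, equivalent to the single step or the discrete generations. Its error would land in the density that I'm free to interpret. In one dUTPase, product born in the crystal holds its inverted pose, while added product relaxes by about 1.6 Å. I can only suspect that here. If it holds, I'll see a positive peak beside phosphorus, opposite the scissile bond, and could mistake product oxygen for a pentacovalent species.

Fortunately, I can measure my assumption directly. I'll leave sister analogue co-crystals unreplenished and sample several ages, until omit maps lose the β- and γ-phosphates but retain the monophosphate. Starting from a ligand-free model, I'll build that product and see whether it, unlike the soak, puts an oxygen in the peak. Those aged crystals will supply my reference.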